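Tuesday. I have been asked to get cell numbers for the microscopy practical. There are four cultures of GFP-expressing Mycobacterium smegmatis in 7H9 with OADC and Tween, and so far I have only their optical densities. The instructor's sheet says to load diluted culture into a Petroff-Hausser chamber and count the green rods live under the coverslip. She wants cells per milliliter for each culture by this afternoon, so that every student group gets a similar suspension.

These are mycobacteria in broth, counted on glass, so I should ask whether any cells can leave before I see them. That happens with acid-fast smears. A dried, heat-fixed drop sheds much of its material in the staining rinses, albumin notwithstanding, and I would follow the heat with UV-C to make the albumin stick.

Here, though, the sample stays liquid under a coverslip, and nothing is ever poured over it. Whatever lies above the grid stays there to be counted. There is no film to attach, and UV would only risk damaging the cells and their fluorescence. I will follow the sheet.

First I will mix each culture well and look for clumps, since those are my likeliest source of error. If necessary, I will vortex with sterile glass beads until the rods are mostly separate.

Then I will dilute in medium containing Tween, aiming for about five to ten cells per smallest square, and write down the dilution factor. I will clean the chamber, seat its coverslip, fill it without flooding and wait for drifting to stop.

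I will count a few hundred cells across squares chosen in advance, focusing through the whole depth. Cells touching the top and left lines are in, and those touching the bottom and right are out. A quick look under phase contrast will tell me whether I am missing nonfluorescent rods.

With the standard depth of 0.02 mm, which I will confirm on our chamber, each 1/400 mm² square holds 5 × 10⁻⁸ mL. Cells per milliliter therefore equal the mean count per smallest square × 2 × 10⁷ × the dilution factor.

Finally, I will repeat with a fresh filling, average the two if they agree reasonably, and disinfect the chamber. I will label the figures as total counts, since a glowing cell will not necessarily form a colony.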